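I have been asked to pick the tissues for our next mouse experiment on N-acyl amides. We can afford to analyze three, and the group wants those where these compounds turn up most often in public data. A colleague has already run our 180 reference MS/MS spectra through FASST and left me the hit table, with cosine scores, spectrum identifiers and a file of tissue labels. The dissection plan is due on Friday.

My choice rests on counts, and these rows are only candidates. FASST scores simplified spectra, which can hide contradicting peaks. Counts could be inflated tenfold, unevenly enough to reorder the tissues, and viewing a few mirror plots won't fix that.

First I'll fetch every hit's original spectrum, setting aside any I can't get. I'll pair peaks one-to-one within 0.02 Da and compute Σ(aᵢbᵢ)/√(Σa² × Σb²), with paired intensities above the line and all intensities below. I'll keep scores above 0.7 with at least three matched ions, record each query's loss, and then rank tissues.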